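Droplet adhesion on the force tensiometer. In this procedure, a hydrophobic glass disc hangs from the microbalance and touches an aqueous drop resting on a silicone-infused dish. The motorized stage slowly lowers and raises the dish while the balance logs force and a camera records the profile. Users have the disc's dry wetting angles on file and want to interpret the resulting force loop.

The drop connects the disc to an oil reservoir. Oil climbing it can form a pinning ridge on partly wetted glass.

1. Track radius and angle at both ends, because the dish does nearly all the sliding while the disc's angle changes.
2. Interpret force using each frame's measured angle, because the dry range can roughly double and lose its plateaus.
3. Cycle a sessile drop's volume on a spare disc before and after oil arrives. Coatings may differ, and a widened range indicates pinning on yours.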